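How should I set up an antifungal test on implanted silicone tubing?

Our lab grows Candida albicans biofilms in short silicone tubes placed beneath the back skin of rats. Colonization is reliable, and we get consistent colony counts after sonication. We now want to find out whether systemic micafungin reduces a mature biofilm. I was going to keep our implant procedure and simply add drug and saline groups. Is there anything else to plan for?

Change the implants first. Slice them lengthwise before seeding, and put the hollow face down against the tissue. Whole tubes are fine for growing biofilm, but no blood passes through them, and they fill with host tissue and immune cells. That probably restricts drug entry. Sonication later frees the protected yeast, so even an active treatment can give counts close to saline.

Here is the full procedure.

1. Cut equal lengths of 0.5 to 1 cm and slice each into two troughs.
2. Leave them in serum overnight. Add about 10⁶ cells/mL for 90 minutes at 37°C, rinse, and plate a few to see that attachment is even.
3. Slide each trough into its tunnel so that the inner surface faces the tissue beneath. Before closing, make sure that none has rolled over or sits on another. Do exactly the same for saline animals.
4. Find when untreated counts level off with the new shape, and start dosing then. Harvest one group at that point, so that you can separate killing from inhibited growth.
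5. Run a small pilot with vehicle and an antifungal regimen that you expect to work.
6. When you retrieve the pieces, write down which way they face and whether tissue has filled them. Sonicate and plate as usual.
7. Average the log10 CFU values within each rat. The log reduction is the mean for saline rats minus the mean for treated rats. Repeat the experiment on separate occasions.

Support for opening the tubing is limited and comes from antibacterial work. Some drugs reach intact lumens well enough, and micafungin may be one, so include both shapes in your pilot. That comparison matters most if the reference drug fails and you are tempted to blame tolerance.

Keep your conclusion to biofilm in contact with tissue. Questions about locks or blood flow require an intact vascular catheter.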